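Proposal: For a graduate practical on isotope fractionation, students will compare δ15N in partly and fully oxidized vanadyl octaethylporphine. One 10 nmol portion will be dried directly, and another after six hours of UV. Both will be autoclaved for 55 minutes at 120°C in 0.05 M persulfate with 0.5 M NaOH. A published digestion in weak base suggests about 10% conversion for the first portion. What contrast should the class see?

Review: The exercise needs a reaction to stop early, yet takes its stopping point from different chemical conditions. Reproducing a poor yield requires as much fidelity to the recipe as reproducing a good one, since whatever held the reaction back may have been in the solution. And once all the starting material becomes product, the product has the starting isotope ratio.

Your directly dried portion is meant to be the unfinished reaction. If it goes to completion, students will see matching values and may conclude that partial oxidation causes no fractionation, without having observed partial oxidation at all.

I expect just such a match. The strongly alkaline mixture you specify converts virtually all the nitrogen in this dried pigment whether or not it has been irradiated. The published shortfall appears to belong to the recipe, probably to its small reserve of hydroxide, rather than to the stability of the ring. Both portions should give about 40 nmol of nitrate, with δ15N agreeing to within roughly half a per mil.

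To obtain an incomplete digest, add an unirradiated portion treated exactly according to the weak-base recipe. Pilot it beforehand, because neither the size nor the direction of any isotope shift is assured. Use unirradiated pigment in 0.5 M NaOH with 0.05 M persulfate as the fully oxidized case, and have students divide blank-corrected nitrate by 40 nmol before calling either digest partial.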